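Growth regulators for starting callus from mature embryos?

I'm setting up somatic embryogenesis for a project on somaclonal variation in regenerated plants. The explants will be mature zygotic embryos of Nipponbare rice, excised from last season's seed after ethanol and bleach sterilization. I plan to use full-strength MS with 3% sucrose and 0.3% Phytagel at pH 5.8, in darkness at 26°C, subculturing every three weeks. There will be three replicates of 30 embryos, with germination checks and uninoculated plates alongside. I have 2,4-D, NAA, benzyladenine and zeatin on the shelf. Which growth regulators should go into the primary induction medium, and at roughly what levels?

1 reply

The tissue you want to respond is the scutellum, and in a mature cereal embryo it needs a strong, persistent auxin to start dividing while normal germination is held back. Of your two auxins, 2,4-D does that well. NAA is more readily inactivated by the tissue and tends to give roots at comparable levels. Nipponbare is a very cooperative japonica, so the elaborate mixtures used for stubborn indica varieties have little to offer here.

Excision is worth a thought, because removing the endosperm takes away the embryo's food supply and might seem to call for a cytokinin. However, your sucrose and MS salts cover its nutrition, and the scutellum can form embryogenic callus without added cytokinin. Benzyladenine or zeatin at this stage could encourage shoot growth from the original axis, which you especially don't want mistaken for a regenerant. They become useful later, when the 2,4-D is withdrawn.

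Will the auxin actually last until subculture? It tolerates autoclaving, remains available in Phytagel, and you have no activated charcoal to adsorb it, so three weeks in darkness needs no extra allowance. Rinsed seed should carry over little bleach, and your germination checks will show whether sterilization or storage has hurt the embryos.

The somaclonal aim could tempt you to raise the dose, since prolonged culture on 2,4-D is associated with genetic and epigenetic change. But high levels also cause browning and poorer regeneration, and you can only score plants you recover. Variation accumulates with time as callus at ordinary concentrations anyway, so there is no reason to sacrifice induction for it.

Use 2,4-D alone at 2 mg/L, about 9 µM, and leave the rest of your recipe as it is. Expect scutellar swelling in roughly a week and compact, cream-coloured, nodular callus by three to four weeks, which is the material to carry forward. With viable seed of this cultivar I am very confident that will work, and I wouldn't spend embryos on a hormone matrix first.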